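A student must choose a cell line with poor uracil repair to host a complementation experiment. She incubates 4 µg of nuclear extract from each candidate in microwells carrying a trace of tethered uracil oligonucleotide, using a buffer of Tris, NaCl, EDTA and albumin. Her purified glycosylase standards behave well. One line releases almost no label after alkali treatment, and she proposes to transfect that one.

Crude extract contains proteins that can cover scarce immobilized DNA, so apparent excision can decline above roughly 0.5 µg per well.

**1. Has she found a deficient host?**

She cannot tell. Active enzyme may be unable to reach the substrate, a problem that purified standards would miss.

**2. What should she change?**

She should repeat with 1 µg/ml herring sperm DNA in all samples and standards to divert the binding proteins.

**3. When can she choose?**

Once dilutions show calibrated activity proportional to protein, she can pick the line with the lowest activity per microgram.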